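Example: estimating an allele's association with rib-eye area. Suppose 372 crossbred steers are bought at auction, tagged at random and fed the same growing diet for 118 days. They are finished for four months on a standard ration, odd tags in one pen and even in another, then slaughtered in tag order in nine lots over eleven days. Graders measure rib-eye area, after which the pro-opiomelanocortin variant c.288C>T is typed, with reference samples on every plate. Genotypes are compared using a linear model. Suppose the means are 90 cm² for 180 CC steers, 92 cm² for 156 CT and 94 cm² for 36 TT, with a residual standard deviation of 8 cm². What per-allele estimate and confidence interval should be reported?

I first wonder what the tags do besides identifying animals. They determine pen and slaughter order, so they bring along differences in feeding, chilling and grading. But they were assigned at random, so those differences should be unrelated to genotype. Eleven extra days might add roughly 1–2 cm², while genotype groups should differ in average slaughter date by less than a day. That is far too little to explain 4 cm² between homozygotes. Graders cannot know genotypes typed afterwards, and the plate references guard against systematic miscalling.

The auction source gives me more pause, because breed ancestry could influence both allele frequency and muscling. Breed differences are large enough to contribute, so I would not call the effect causal, but the stated aim is an association in these steers.

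Coding T copies as 0, 1 and 2, I find that the means lie exactly on a slope of 2 cm². The centred sum of squares for allele count is 300 − 228²/372, or 160.3, so the standard error is 8/√160.3, or 0.63 cm². Multiplying by 1.97 gives a margin of 1.24 cm².

I would report 2.0 cm² more rib-eye area per T allele, with a 95% confidence interval of 0.8 to 3.2 cm², unadjusted for ancestry.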